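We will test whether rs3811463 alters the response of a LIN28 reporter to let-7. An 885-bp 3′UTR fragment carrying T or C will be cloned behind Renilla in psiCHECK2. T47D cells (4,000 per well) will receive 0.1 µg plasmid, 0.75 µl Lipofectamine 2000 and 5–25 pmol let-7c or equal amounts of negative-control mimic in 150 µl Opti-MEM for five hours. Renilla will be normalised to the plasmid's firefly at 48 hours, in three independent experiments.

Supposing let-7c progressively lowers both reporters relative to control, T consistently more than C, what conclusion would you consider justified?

The readout is Renilla activity divided by firefly activity from the same plasmid. It responds to anything that affects the two enzymes unequally, while changes in plasmid delivery or cell number largely cancel.

One concern is the RNA load. Between 5 and 25 pmol in 150 µl is roughly 33 to 167 nM, enough to compete for lipid, burden the silencing machinery or stress cells. However, each dose is compared with an equal amount of control mimic, and firefly corrects for delivery. To produce the result, a leftover effect would have to be specific to let-7c and also distinguish two plasmids differing by one base. A general loading effect has no plausible way to do that consistently.

A second concern is that let-7c could act through the vector, through other sites in the 885-bp fragment, or indirectly through cell physiology. This could contribute to the decline shared by both reporters, so repression of C does not prove that the polymorphic site remains functional. Yet if the variant had no effect, these shared influences would give overlapping T and C curves once each was normalised to its own control. Endogenous let-7 could shift their baselines, which makes the control-mimic ratios worth reporting, but it would not make identical responses appear different without an allelic effect somewhere. The consistent separation is the informative observation.

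The justified conclusion is that rs3811463 alters the response of this LIN28 3′UTR reporter to let-7c in T47D cells, with T more strongly repressed and C partly weakening repression. Altered pairing or accessibility at a nearby let-7 site is the likeliest explanation, and mutating that seed match in both backgrounds would test it. The result suggests that C could permit higher LIN28 expression, but an effect on the endogenous gene at natural let-7 levels, or on disease risk, needs separate evidence.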